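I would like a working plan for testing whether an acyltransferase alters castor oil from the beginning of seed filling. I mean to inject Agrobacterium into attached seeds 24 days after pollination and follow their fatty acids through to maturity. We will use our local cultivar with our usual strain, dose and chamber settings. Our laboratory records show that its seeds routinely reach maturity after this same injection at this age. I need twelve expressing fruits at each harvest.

Your 24-day injection is the right choice. Early injection is a problem in IN15 castor grown at 26°C and given strain AGL1, where seeds treated 20–30 days after pollination nearly all abort within 20 days. That is why work in that system waits until about 40 days. Your records answer the question for your own plants, however, because they follow seeds of the same age and treatment all the way to maturity. Waiting would only sacrifice the early filling period that you want to study.

1. Tag flowers at pollination, and assign fruits to the acyltransferase or the empty vector, spreading both treatments across plants.

2. Calculate the number to inject for each harvest as twelve divided by the product of the survival and expression fractions. Take survival from your records. Purely as an illustration, 90% survival and 60% expression would call for 23 fruits per construct per harvest.

3. Prepare both cultures in your usual way, keeping the density and suspension medium unchanged, since your survival record applies to that procedure.

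4. Inject at 24 days with your customary needle and volume. Treat the controls in the same session, and keep the normal chamber settings.

5. Collect fruits 5, 10 and 20 days after injection and again at maturity. The intermediate samples tell you when any change appears, and the mature ones tell you whether it lasts into the finished oil. Note any losses as you collect.

6. Confirm expression in the developing seeds, and measure fatty acid composition. Compare each harvest with empty-vector seeds of the same age, because composition also changes during normal development.

You need neither a new survival pilot nor a large allowance borrowed from another cultivar. Tag the next flush of flowers and inject at 24 days as planned.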